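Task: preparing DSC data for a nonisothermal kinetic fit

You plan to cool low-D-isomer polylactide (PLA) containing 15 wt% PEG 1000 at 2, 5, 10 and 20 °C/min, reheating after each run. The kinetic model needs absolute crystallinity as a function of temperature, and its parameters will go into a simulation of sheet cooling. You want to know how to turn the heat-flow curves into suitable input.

The likeliest fault is an enthalpy chosen from the look of the thermogram. At 10 °C/min, this blend gives a cooling peak under 100 °C and a pre-melting exotherm, yet cooling produces α. Dividing by the α′ enthalpy makes absolute crystallinity, and the rates derived from it, roughly 1.3 times too high. Curves normalized from zero to one largely hide the error, so a good fit will not expose it.

To prevent it, repeat each cooling run and withdraw the specimen before heating. Record its room-temperature X-ray pattern and match the (110)/(200) and (203) positions to neat PLA crystallized at about 85 °C (α′) or 140 °C (α). Do this at every rate, since the form at 10 °C/min does not settle the others.

Next, integrate from the melt to each temperature T (°C) along the extrapolated melt baseline. Divide the heat per gram of PLA by 45.7 + 0.74T − 0.0011T² J/g for α, or by 20.9 + 0.74T − 0.0011T² J/g for α′. Assign reheating gains separately and keep them out of the fit.

Fit the confirmed α runs together, fit any α′ runs apart, and bracket ambiguous runs with both enthalpies.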